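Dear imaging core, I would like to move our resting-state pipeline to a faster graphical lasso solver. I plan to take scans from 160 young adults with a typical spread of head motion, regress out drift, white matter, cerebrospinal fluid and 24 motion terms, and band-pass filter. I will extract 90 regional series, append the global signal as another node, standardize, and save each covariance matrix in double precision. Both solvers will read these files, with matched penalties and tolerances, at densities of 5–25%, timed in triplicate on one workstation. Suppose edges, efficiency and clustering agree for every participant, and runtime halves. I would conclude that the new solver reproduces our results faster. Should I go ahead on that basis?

The claim here is that two solvers give the same answer to the same problem, so we should ask what could make that comparison unfair or uninformative.

The global signal node deserves the closest look. It may be nearly a weighted average of the 90 regions, which would leave the covariance matrix close to singular. Band-pass filtering and nuisance regression reduce the effective degrees of freedom further. That would be dangerous for plain matrix inversion, but graphical lasso with a positive penalty has a unique solution even for singular covariance, provided the variances are positive, as standardization ensures. Poor conditioning could slow convergence or expose numerical differences, especially at the denser end, and your comparison would show either.

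Conditioning on that node also changes what the edges mean, and residual head motion can distort connectivity. Both would matter for a biological interpretation. Here, however, the solvers read identical double-precision files, so these features are simply part of the workload. A typical spread of motion helps make that workload realistic.

Could the speed gain come from stopping early? Packages can define tolerance differently, or differ on penalizing the diagonal, even when their settings look matched. If that mattered for your outputs, though, we would expect disagreements in the weakest edges somewhere among 160 participants and several densities. Efficiency and clustering alone could hide different graphs, but you are comparing the edges themselves. Repeated timing on one workstation should also distinguish a halving from ordinary fluctuations.

None of these risks undermines the conclusion you propose, and I would go ahead as planned. If the results come out as described, we can be quite confident that the new solver reproduces your pipeline's results in about half the solving time, for data of this kind at densities of 5–25%.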